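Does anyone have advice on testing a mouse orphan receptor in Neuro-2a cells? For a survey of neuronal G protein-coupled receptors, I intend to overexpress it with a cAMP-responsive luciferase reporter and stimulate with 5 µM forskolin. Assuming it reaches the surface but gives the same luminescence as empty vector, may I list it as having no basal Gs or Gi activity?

A cAMP reporter shows only the net effect of stimulation through Gs and inhibition through Gi/o. In HEK293T cells at 5 µM forskolin, the C-terminal fragment of the receptor ADGRA3 drives both and looks almost silent. Whether your receptor strikes such a balance in Neuro-2a is an open question, but if it does, your entry would be wrong on both counts.

Test a range of receptor DNA amounts at zero, submaximal and high forskolin. Start with 0, 5 and 50 µM for 5 hours, and calibrate for your line. Pair every condition with one expressing pertussis toxin S1, which uncouples the Gi/o family except Gz. Hold total DNA and protocol constant, divide by matching vector wells, and include known Gs and Gi receptors.

If the response changes direction or S1 brings out an increase, treat it as masked activity and confirm with Gs knockout and parental cells at 5 µM. If every curve stays flat despite good expression and working controls, list it as having no detectable ligand-independent Gs or Gi activity in this assay.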